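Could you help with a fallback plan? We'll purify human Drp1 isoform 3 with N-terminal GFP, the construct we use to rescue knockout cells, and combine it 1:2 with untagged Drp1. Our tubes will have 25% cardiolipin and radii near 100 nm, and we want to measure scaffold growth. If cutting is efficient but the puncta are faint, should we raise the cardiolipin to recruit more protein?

Efficient cutting would tell you that something in the blend works, without identifying it. An unmodified partner can carry a reaction while the reporter contributes nothing. Your untagged Drp1 may already be building ample scaffolds that mostly exclude the fusion, so you'd underestimate growth and alter a perfectly good membrane. Rescue doesn't settle this, since cells have adaptors that may help a defective fusion along.

GFP impairs Drp1 at either end. The N-terminal version loses binding and lipid stimulation in some hands and constricts liposomes in others, for unknown reasons, so check yours in isolation first.

Leave it on tubes for ten minutes, wash, and look for retained signal. Then follow phosphate release from 1 mM GTP at 37 °C, using 1 µM fusion with and without cardiolipin liposomes (100 µM lipid). Include wild type, and drop any probe that lipid fails to stimulate.

Don't assume a dye is safer: Alexa 488 maleimide can abolish stimulation, and BODIPY-FL iodoacetamide may cause aggregation. I'd test a C-terminal mEGFP fusion next, watching its solubility, and if it passes, image 0.5 µM with 0.5 µM untagged Drp1.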